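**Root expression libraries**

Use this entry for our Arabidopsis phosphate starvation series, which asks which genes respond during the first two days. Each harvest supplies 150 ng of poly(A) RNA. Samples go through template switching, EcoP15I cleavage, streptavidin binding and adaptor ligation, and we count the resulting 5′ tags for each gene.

1. Buy both the switching oligo and the oligo-dT primer with 5′ biotin-TEG. Leaving the primer plain allows more artifacts bearing its sequence to reach the library.
2. Reserve the final PCR handle for the switching oligo. Both cDNA ends now stick to streptavidin, so amplification must select the 5′ end. Do not count on a benefit with shared handles or capture alone.
3. Record the share of unfiltered pilot reads matching the primer on either strand, because evidence for the suppression is slim and gives no expected value.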